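When does a trusted recipe make a working protein look broken? Yeast uses two related complexes, HOPS and CORVET, to tie membranes together. On artificial vesicles mixed to suit HOPS, CORVET can appear idle. It performs when the surrounding lipids are right and one signalling lipid is raised to about a tenth of the total. The original recipe was simply designed for the easier customer.

Consider a plan from immunology.

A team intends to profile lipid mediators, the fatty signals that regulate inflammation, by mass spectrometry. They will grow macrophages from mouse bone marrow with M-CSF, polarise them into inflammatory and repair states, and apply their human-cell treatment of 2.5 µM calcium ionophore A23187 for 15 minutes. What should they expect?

Once again, conditions are being inherited from an obliging relative, and a more demanding subject may hardly stir. Human cells stand in for HOPS and mouse cells for CORVET. The team may see a thin profile, with minor products missing, and underrate what their cells can make.

Ionophore can indeed be a weak trigger in these macrophages, although the known alternative is a different treatment rather than a larger dose. Sterile-filtered medium in which *Staphylococcus aureus* has grown can draw out substantially more products of cyclooxygenase and the 5-, 12- and 15-lipoxygenases. With cells for only one stimulus, the team should favour this, at 1% by volume for 3 hours, with uninoculated broth as the control. Experience differs between laboratories, so they should try both on a small batch first.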